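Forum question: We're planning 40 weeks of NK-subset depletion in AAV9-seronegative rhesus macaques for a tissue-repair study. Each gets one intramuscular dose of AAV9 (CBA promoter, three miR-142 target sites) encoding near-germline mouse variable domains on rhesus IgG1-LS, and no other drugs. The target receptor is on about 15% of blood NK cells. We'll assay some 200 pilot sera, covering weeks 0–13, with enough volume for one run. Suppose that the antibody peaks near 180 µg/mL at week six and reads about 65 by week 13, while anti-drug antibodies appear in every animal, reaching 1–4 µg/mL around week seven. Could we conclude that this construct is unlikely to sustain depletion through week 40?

Let's start with the decline. Going from 180 to 65 µg/mL in seven weeks is a halving about every five weeks. If we extend that for another 27 weeks, we reach roughly 1.3 µg/mL, or 9 nM. But we have muscle continually making antibody from long-lived episomes, and expression can overshoot and then settle. These two values can't distinguish a plateau from continuing decay.

Next we ask how much antibody we need. The target is on a minority of NK cells, so the sink should be small once they are cleared. If we guess at nanomolar or better affinity, even 9 nM could occupy most receptors in blood, although tissue depletion may need more.

Could anti-drug antibodies bring us lower? Mouse variable domains remain foreign even when near germline, and miR-142 sites limit expression in antigen-presenting cells without preventing uptake of secreted protein. Still, 1–4 µg/mL is a few percent of the drug present around week seven, too little to neutralise it. We should take that ratio loosely, since excess drug can mask these antibodies and cleared complexes go uncounted. Yet a response that overwhelms expression tends to drive levels towards zero within weeks, and we still have 65 µg/mL six weeks later. Late escalation or T-cell loss of transduced fibres remains possible, but these numbers establish neither.

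Finally, serum concentration doesn't tell us whether the cells are gone, so spending our single run on a more elaborate assay wouldn't settle week 40 either.

So no, we couldn't conclude that the construct is unlikely to last. Late failure is a real but undemonstrated risk, and these values are compatible with sustained depletion. We should run the sera as planned and keep the construct, following the subset through week 40 by flow cytometry with a stain the expressed antibody doesn't block.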